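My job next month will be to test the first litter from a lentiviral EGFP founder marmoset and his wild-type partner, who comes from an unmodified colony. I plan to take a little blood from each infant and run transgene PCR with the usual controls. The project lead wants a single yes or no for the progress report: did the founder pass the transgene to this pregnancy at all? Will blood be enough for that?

My first thought is that marmoset littermates swap blood stem cells in the womb. An infant that never inherited the transgene will routinely give a positive blood PCR if a littermate did. That would matter if I were naming individual carriers or picking breeders, and I would then need skin fibroblasts that had been frozen, thawed and recultured for at least 5 days.

But I am being asked about the pregnancy as a whole. The mother has no transgene to contribute, so a true positive in any infant means that at least one embryo received it from the father. It makes no difference which embryo those blood cells started in. Negative blood results are useful too, because they hold up when the littermate's cells are removed.

So the ordinary screen answers the question, and cultures would add nothing to this report. I will run the blood PCR with a host-gene control, wild-type DNA and diluted carrier DNA. If the controls behave and any infant is positive, I will report that the founder transmitted to this litter.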